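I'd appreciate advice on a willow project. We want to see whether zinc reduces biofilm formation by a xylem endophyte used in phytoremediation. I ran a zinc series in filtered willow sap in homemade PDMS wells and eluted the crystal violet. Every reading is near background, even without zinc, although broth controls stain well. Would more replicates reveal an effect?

Replicates won't help until your zinc-free control has biofilm to lose. In willow, these bacteria meet cellulose-rich walls. Bare silicone may give them little foothold in sap, however well they stick in broth, so address that first.

Link dopamine to carboxymethyl cellulose with DMTMM, then dialyze and freeze-dry it. Make aqueous solutions at 0, 5, 10 and 20 mg/mL, adding 20 µL of 1 M NaOH to each mL. Leave them in the wells overnight at 37°C and rinse three times. The water contact angle should roughly halve.

Test these surfaces without zinc in sap and broth, from OD600 0.1 for a day at 28°C, measuring growth too. Stain alongside bacteria-free wells, since the polymer may retain dye. Measure the stained fraction of ten or more fields and choose the coating with the clearest margin over its blank.

Then repeat your series, with blanks at every zinc dose. Experience with this coating is limited and rests on imaging, so verify your 590 nm readings by microscopy across independent cultures.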